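A cell biologist would naturally assume that a neuron which grows no axon after a targeted treatment has had its growth machinery blocked. But a fragment that dislodges the scaffold AKAP9 from the Golgi also compromises survival during days of filming. Some apparently blocked neurons are simply dying.

A pharmacologist might likewise trust a response that disappears when the drug's target is deleted. Yet high doses of some activators of the energy sensor AMPK also depress respiration, stimulating it indirectly. Deleting the sensor removes both routes, and so cannot distinguish them.

In either field, excessive exposure adds an injury that looks specific.

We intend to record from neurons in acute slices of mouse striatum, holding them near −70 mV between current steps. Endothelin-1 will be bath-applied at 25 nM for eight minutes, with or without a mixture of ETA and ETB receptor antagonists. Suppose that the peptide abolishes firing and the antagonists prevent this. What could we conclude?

Both the strong stimulus and its control act throughout the preparation. If the stimulus disrupts something that sustains the measurement, the control may prevent that disruption and seem to confirm the favoured explanation.

Slices have endothelin receptors on their vessels. In amygdala, concentrations of at least 1 nM bring constriction, unstable recordings and loss of spikes, probably because the tissue is pulled about. Should striatum do the same, silent cells would mislead as the axonless ones do. The antagonists, like AMPK deletion, would close both routes together. We could infer that endothelin receptors are involved somewhere, but not that neuronal receptors stop firing.

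To test that claim, work below the concentration that contracts vessels. Start at 200 pM, made from 100 µL of 100 nM stock per 50 mL, which in amygdala permits long recordings and lowers firing only partly. Verify in striatum that a large adjacent vessel stays unchanged and series resistance holds within 15% for 30 minutes. Reduce the dose if necessary, then repeat the comparison there, including antagonists alone.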